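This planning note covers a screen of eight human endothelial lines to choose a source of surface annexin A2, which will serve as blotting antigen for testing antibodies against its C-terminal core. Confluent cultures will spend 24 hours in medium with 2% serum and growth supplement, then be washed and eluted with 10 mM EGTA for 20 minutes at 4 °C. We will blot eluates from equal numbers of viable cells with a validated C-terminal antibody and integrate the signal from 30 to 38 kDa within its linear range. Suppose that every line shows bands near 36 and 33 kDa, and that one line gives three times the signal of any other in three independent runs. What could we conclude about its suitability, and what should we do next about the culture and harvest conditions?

Does the threefold signal mean more usable antigen? Equal viable cell numbers, a linear measurement and three independent runs make loading error, saturation and chance unlikely explanations. The validated antibody also makes an unrelated protein improbable.

Should the 33 kDa band worry me? It is probably annexin A2 that has lost part of its protease-sensitive N-terminus, which could happen during culture or harvest. That would matter for studying the tail or S100A10 binding. Here the antibodies target the core, which such a fragment retains. Both bands react with the C-terminal antibody and fall within the integration window, so different degrees of clipping should not materially distort the ranking.

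Could the winning line simply leak more? Counting viable cells does not exclude annexin released from damaged ones, which can bind neighbouring surfaces and elute with EGTA. Larger cells could also yield more. Either would weaken a claim about surface density or export, but the protein would carry the same core epitopes on a denaturing blot.

Could I be collecting bovine annexin from the serum or supplement? Washing would not necessarily remove calcium-bound protein. However, all eight lines receive the same medium, and confluent endothelial cells make abundant annexin A2 themselves, so a small additive contribution is an unlikely explanation for one line's consistent lead.

Would changing the conditions gain anything? Removing serum or supplement might stress the cells and reduce yield, while suppressing cleavage would preserve a region these tests do not need.

I would therefore conclude that this line is a suitable source, and the best of the eight per viable cell under these conditions. I would expand it and prepare the antigen with the culture and harvest unchanged. I expect both bands to serve for testing core antibodies and am quite confident of that, although the screen does not establish why this line yields more.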